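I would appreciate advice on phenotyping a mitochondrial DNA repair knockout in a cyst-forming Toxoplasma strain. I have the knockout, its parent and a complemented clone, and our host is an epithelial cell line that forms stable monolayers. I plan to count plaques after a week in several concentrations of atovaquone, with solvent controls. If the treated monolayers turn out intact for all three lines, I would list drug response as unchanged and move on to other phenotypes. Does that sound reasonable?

The pairing of a mitochondrial repair defect with atovaquone is what makes me wary of that one-week reading. In human fibroblasts, an RH-derived mutant lacking the repair homolog TgMSH1 and its parent both leave treated wells blank at days 5–7, yet the mutant shows severalfold higher survival by day 12. Your strain and host differ, so treat a similar delay as something to check for in a pilot.

1. Infect confluent monolayers with equal numbers of each line. Allow time for invasion, starting with 4–5 hours, then add drug or matched solvent.
2. Prepare an extra set of treated plates and leave the drug on them. Include uninfected wells to see whether your epithelial cells last through a second week.
3. Keep solvent wells on separate plates so that you can fix them when plaques are visible and still distinct.
4. On days 5–7, search spare treated wells at high magnification. Healthy-looking vacuoles can be present where there are no plaques.
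5. At about day 12, fix the extra plates for all three lines together with 100% methanol, stain with crystal violet and count. If vacuoles persist without plaques, try a later endpoint in the next pilot.
6. Express survival as 100 × plaques in drug / plaques in solvent for each line, and record both fixation times.
7. Retest survivors from an unfixed well to check for selected resistant variants.

Late plaques alone would not establish tolerance, since a sensitive parent can produce some. You are looking for higher survival in the knockout, with a return toward the parental level in the complemented clone.

Do not enter “unchanged” on the strength of intact monolayers at one week. Confirm the timing with the extra plates, and classify the knockout as sensitive if its late survival is no higher than its sensitive parent's.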